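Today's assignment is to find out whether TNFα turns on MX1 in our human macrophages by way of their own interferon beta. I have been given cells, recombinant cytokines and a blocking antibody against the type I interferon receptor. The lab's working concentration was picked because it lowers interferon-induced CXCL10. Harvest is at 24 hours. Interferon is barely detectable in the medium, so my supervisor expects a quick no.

Above all, I must show that the antibody can stop added interferon from inducing MX1 itself. Genes sharing a receptor can saturate at widely separated doses, so a block that cuts CXCL10 tenfold might leave MX1 untouched. For the same reason, scant secretion does not excuse interferon.

I will dilute interferon beta until MX1 sits at baseline at 24 hours, reading CXCL10 too. Placing the antibody-treated CXCL10 value on its curve will tell me roughly how much activity escapes our working concentration. Next I will raise the antibody against an interferon dose that fully induces MX1 and covers plausible local exposure, until MX1 is near resting levels and the cells remain healthy.

The real experiment gets vehicle, TNFα and interferon, each with blocking or isotype antibody. I will cross-check with IFNB1 knockdown and protein measurements in lysate and medium, though partial knockdown could also leave MX1 saturated. My supervisor gets a no only if TNFα induction is unchanged while the interferon control is shut down. If that control fails, the answer stays open.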